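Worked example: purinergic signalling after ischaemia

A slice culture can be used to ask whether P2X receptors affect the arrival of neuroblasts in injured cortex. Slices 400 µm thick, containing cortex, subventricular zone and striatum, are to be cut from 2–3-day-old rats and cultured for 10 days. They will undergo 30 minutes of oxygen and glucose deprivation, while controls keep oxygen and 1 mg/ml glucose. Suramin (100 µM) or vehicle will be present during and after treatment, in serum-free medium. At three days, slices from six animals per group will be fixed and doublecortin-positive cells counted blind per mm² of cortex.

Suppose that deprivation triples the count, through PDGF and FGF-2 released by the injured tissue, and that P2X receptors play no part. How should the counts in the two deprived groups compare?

My first thought is that, with P2X receptors playing no part, blocking them should leave the count alone. But that requires P2X blockade to be the only relevant difference between the suramin and vehicle slices, so I need to consider what else suramin does.

It is a large polysulfonated anion that binds heparin-binding growth factors and stops them from engaging their receptors. PDGF and FGF-2 are both well-established targets, inhibited at roughly tens of micromolar, so 100 µM is enough to matter. Albumin would normally bind much of the drug, but serum-free medium leaves most of it available unless albumin is added. Slow penetration might soften the effect, although I doubt it would protect a thin slice over three days.

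Would comparison with non-deprived slices given suramin cancel this out? I don't think so, because those slices lack the surge of growth factors. Suramin could leave their baseline nearly unchanged while removing the injury response, which would look just like a specific role for P2X receptors after ischaemia.

I therefore expect the deprived slices with suramin to have clearly fewer doublecortin-positive cells than the deprived slices with vehicle. The vehicle group should reach about three times the control count, while the suramin group falls much of the way back towards control, through blockade of PDGF and FGF-2. To test P2X involvement, I'd use chemically unrelated, subtype-selective antagonists or receptor knockdown, and check whether suramin also blocks the response to added PDGF and FGF-2 in uninjured slices.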